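How can a large effect come out looking small?

The enzyme Akt binds only a tiny share of the cell's copies of a certain protein complex. Even if many of those copies lose a subunit, a measurement of all the copies barely moves. Isolating Akt, with whatever it holds, brings the change into view.

A resistance gene can keep a virus-infected plant much greener while its leaves curl almost as badly as ever. A single disease score, dominated by curling, suggests feeble protection. Scoring each symptom shows where the benefit lies.

Both summaries blend a part that shows an effect with a part that doesn't.

Exercise.

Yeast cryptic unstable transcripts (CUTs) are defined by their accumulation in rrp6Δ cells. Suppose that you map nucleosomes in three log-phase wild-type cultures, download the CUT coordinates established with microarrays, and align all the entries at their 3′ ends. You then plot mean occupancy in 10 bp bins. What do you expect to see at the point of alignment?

Solution. The mean treats an inherited list as one population, so any subgroup's peculiarity will be watered down and ascribed to everyone. Entries with depleted 3′ ends correspond to the Akt-bound complexes, or to leaf colour. The other entries correspond to the untouched complexes, or to curling.

Expect a shallow dip, which invites the claim that CUTs generally have slightly open ends. The analogies can't tell you who supplies it. As it happens, it comes mostly from the fifth or so of entries that RNA-seq doesn't confirm, probably through misclassification of stable transcripts. Here, then, the part with the effect is the part to set aside.

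Test each entry for the defining property first. Using replicated, strand-specific RNA-seq from matched strains, calculate (mutant + 1)/(wild type + 1) along its normalised coverage, and require a sustained ratio of about two or more. Profile confirmed and unconfirmed entries separately, and attribute to CUTs only what the confirmed ones show.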